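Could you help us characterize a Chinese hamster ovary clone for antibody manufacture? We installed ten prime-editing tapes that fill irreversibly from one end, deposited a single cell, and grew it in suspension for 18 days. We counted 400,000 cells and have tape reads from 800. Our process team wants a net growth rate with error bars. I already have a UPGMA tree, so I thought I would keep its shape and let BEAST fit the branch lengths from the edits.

Let the shape vary too. An editing model confined to a UPGMA topology can return over twice the real growth rate, perhaps because it accommodates wrongly placed cells by pushing divisions early.

Run SciPhy in BEAST 2, sampling topology and dates together. Give each tape its own editing rate, allow unequal insertion probabilities, and set the origin to 18 days. Budget roughly two weeks, or use a random subset and accept less precision.

If that is too costly, stretch your existing tree by 18 divided by its root height and fit a birth-death-sampling model to those fixed dates. Those error bars will omit tree uncertainty.

Leave the sampling fraction free, then repeat with it fixed at 0.002 for comparison. The counted fraction can distort growth, possibly because cell recovery is uneven.

Give your team r, birth minus death, with its 95% interval. This advice has little validation across systems, so confirm that exp(18r) is near 400,000 and that ln(2)/r resembles doubling times in your flasks.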